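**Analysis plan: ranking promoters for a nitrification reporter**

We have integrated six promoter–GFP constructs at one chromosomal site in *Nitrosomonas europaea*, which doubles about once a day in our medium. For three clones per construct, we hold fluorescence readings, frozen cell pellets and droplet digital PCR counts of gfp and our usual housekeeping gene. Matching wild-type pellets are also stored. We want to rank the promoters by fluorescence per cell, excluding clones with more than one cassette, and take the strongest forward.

Decide which clones enter the ranking by measuring gfp against a gene beside the integration site, with wild type defining the single-copy range.

The existing counts cannot safely make that decision. In replicating cells, loci near the origin outnumber those near the terminus. One cassette could read about 1.5 against a distant gene, be rounded to two, and cost us a valid clone or an entire promoter. We will not assume that daily doubling makes this negligible. The bias depends on replication time relative to doubling time, and fork speeds from other species cannot tell us that ratio.

1. We will map the integration site and housekeeping gene relative to the origin and terminus.
2. We will select a single-copy neighbor within about 10 kb of the cassette, outside the homology arms and absent from the vector.
3. We will duplex gfp with this neighbor, calculate λ = −ln(negative droplets/total droplets) for each channel, and take λ_gfp/λ_neighbor as the copy number.
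4. We will measure the native insertion site against the neighbor in replicate wild-type cultures harvested at the same stage. Their mean and scatter will fix the acceptance range before we examine fluorescence. We provisionally expect 1.0–1.2, with wider scatter if DNA is scarce.
5. We will measure neighbor/housekeeping gene in wild type and every clone. Each existing gfp ratio will be divided by this value from the same extract. We will use no common correction factor, since harvests may differ.
6. Clones reproducibly above baseline will be held back and tested for backbone and additional insertions. Accepted clones will be confirmed by whole-locus PCR or sequencing.
7. We will rank promoters by mean background-subtracted fluorescence per cell across confirmed single-copy clones.

Evidence on the size of this bias in slow growers is limited, so we will report our wild-type measurements alongside the ranking.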